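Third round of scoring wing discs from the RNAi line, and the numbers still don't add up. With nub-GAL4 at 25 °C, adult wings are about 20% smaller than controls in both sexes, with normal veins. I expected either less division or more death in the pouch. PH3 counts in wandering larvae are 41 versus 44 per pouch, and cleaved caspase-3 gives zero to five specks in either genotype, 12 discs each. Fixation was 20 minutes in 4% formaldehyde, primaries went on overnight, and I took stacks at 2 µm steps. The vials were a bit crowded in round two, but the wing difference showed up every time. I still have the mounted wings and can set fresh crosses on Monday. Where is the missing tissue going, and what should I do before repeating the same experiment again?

My best bet is smaller cells, and your mounted wings can tell you today. Each wing cell makes one hair, so count hairs in a fixed box at the same intervein position on 10 to 15 wings per genotype, one sex at a time. About 25% higher density would explain a 20% smaller area, pointing toward insulin/TOR or Myc. Density multiplied by wing area estimates cell number.

If cells are fewer, your stains could easily have missed why. Dying cells are cleared within hours, so the loss may have happened earlier or in pupae. Slightly slower division is also possible, since a 20% deficit is only a third of one doubling, and 41 versus 44 cannot resolve that.

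In that case, set Monday's crosses with timed lays and about 40 larvae per vial. Measure pouch size, PH3 per area and Dcp-1 in early, mid and wandering third instar, including the basal planes where corpses collect. A normal pouch at wandering points to pupal events.

Also coexpress UAS-p35, with UAS-GFP as the control for GAL4 dilution, and include p35 without RNAi. Rescue of adult size implicates apoptosis whenever it occurred, while no rescue favors slower proliferation. Confirm with a second, nonoverlapping RNAi before investing much more.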